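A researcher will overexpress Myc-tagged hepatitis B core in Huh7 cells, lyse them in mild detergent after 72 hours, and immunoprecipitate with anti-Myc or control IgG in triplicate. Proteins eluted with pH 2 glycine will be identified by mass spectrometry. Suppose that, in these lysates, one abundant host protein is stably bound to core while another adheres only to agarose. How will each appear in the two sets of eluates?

The straightforward expectation is that the core-bound protein will be enriched in the anti-Myc eluates, while the agarose-binding protein will appear in both sets. Anti-Myc captures tagged core, mild detergent preserves stable partners, and pH 2 glycine releases them. Control IgG does not capture core, but it sits on the same agarose and so collects the same bead-binding proteins.

One might wonder whether the Myc tag or overexpression creates associations that untagged core would not form during viral replication. That would matter for a later claim about the protein's role in infection. To alter this prediction, however, the tag or expression level would have to prevent the complex from being recovered. We are told that the protein is stably bound to core in these very lysates, and it will come down however that association arose. The other protein binds agarose independently of core, so neither the tag nor the amount of core should affect it.

The expected pattern therefore holds. The core partner will be identified alongside core in all three anti-Myc eluates, with high peptide intensities, and will be absent or at trace background in the IgG eluates. The agarose binder will appear at similar intensities in both sets, giving an anti-Myc to IgG ratio near one, provided equal amounts of beads and lysate are used. The first will be scored as core-associated and the second discarded as background.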